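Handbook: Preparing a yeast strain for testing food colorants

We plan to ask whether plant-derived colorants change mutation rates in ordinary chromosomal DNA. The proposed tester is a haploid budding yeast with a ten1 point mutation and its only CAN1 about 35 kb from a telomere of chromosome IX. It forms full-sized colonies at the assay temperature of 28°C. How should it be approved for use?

Most people would run a growth curve and a solvent control, then start testing. Neither shows whether the reporter behaves like ordinary DNA. Ten1 helps cap telomeres, and capping defects can expose long, hypermutable single strands without slowing growth. The reach, if any, for this allele and arm has to be measured.

1. Build a TEN1 control with its only CAN1 at exactly the same site. This comparison matters most, since solvent-treated tester cells share any defect the tester has.

2. Put the only ADE2 beside CAN1 in both strains. Colony color will then distinguish mutation from any survivable loss of the arm.

3. Grow fresh thaws on YPD for five days at 23°C, then as single colonies for three days at 28°C. Capping can depend on temperature, so use that of the real assay.

4. Plate dilutions from twelve or more colonies of each strain on YPD and on arginine drop-out medium containing 60 mg/L canavanine and 4 mg/L adenine. Incubate at 23°C. Count white resistant colonies and omit red ones, which represent arm loss.

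5. Convert mutant frequency f and colony size N, in cells, to a rate by solving μ = f/ln(Nμ). Compare medians and their 95% confidence intervals, because occasional early mutations distort means.

6. If the rates agree, keep the present site. If the tester's is higher, repeat with CAN1 at about 50, 70 and just over 90 kb in both backgrounds. A difference that dwindles inward supports a telomeric source. One that stays level suggests a general mutator, in which case use the TEN1 strain for the screen.

7. When relocating the reporter, make the site just over 90 kb your first candidate. Approve the tester with CAN1 at a position where it matches the control at 28°C, and begin the colorant tests.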